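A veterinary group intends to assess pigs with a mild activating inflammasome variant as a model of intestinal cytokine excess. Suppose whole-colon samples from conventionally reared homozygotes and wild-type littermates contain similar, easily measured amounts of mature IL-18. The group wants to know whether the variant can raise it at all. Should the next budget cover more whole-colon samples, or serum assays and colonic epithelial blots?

The usual response is to add samples, but this only refines the answer for conventional rearing. Write the genotype difference under housing h as D(h) = mutant(h) − wild type(h). Replication reduces uncertainty in D(conventional) without estimating D under any other condition.

That distinction matters in mice. Their wild-type intestinal IL-18 nearly vanishes without microbes, while a mild NLRC4 mutation can still raise it. Consequently, D(germ-free) can be clear when D(colonized) is not. Whether colonization conceals an excess or abolishes it is unsettled. For pigs, the pattern is only a risk to investigate.

The colonized mutant mice do have extra serum IL-18 and epithelial precursor, which suggests an inexpensive first check. Assay pig serum, and blot epithelium and whole colon for both forms. If only serum or precursor differs and maturation remains decisive, consider matched germ-free and colonized groups of both genotypes, calculating D per tissue weight for each. A variant needing microbial stimulation could lose its effect.

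Fund serum and epithelium first, and limit the present negative result to conventional rearing.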